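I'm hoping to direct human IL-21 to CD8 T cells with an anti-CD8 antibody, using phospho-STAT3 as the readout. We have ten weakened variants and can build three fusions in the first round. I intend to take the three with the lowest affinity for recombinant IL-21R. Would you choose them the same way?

I would rank them on whole cells. On PD-1-positive reporters, anti-PD-1 strongly rescues an IL-12 p40 mutant that binds cells poorly, yet does essentially nothing for a p35 mutant that binds cells well despite weak binding to isolated IL-12Rβ2. That pattern isn't established for IL-21, so discard nothing on binding alone.

Compare your unfused variants with wild type by flow cytometry on cells carrying the complete receptor. Build three poor binders that still signal, titrate each beside a matched irrelevant-antibody fusion on responsive CD8 cells up to active doses, and advance those that targeting clearly makes more potent.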